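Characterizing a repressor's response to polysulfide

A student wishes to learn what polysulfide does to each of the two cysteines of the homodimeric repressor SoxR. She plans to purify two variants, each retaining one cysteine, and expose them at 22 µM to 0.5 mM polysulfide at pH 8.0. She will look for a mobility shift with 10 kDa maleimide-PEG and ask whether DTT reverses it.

The experiment needs a lane of treated protein that receives no label. Such variants run partly or entirely as dimers after polysulfide, whereas labeling yields PEGylated monomers that shed their PEG in DTT. Nothing in the labeled lanes betrays the dimer.

Each reaction is therefore divided in three. One part is left alone, one receives 5 mM maleimide-PEG, and one receives the label followed by 1 mM DTT, increased beyond 5 mM if the shift remains. Each incubation lasts 15 minutes at 30 °C, and the samples are loaded unboiled on a non-reducing gel.

Either band could mislead. If labeling splits a sulfur bridge, or traps a disulfide opened by leftover polysulfide, the monomer misrepresents the original sample. If uncapped persulfides join during gel preparation, the dimer does. Repeating the comparison after desalting, with an extra PEG-free sample quenched in N-ethylmaleimide, may help distinguish these cases. Intact masses establish sulfur addition, at 32 Da per atom.

For any variant whose lanes cannot be reconciled, the student should report a reducible adduct that supports sulfur incorporation and fits either a persulfide or a labile sulfur bridge.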